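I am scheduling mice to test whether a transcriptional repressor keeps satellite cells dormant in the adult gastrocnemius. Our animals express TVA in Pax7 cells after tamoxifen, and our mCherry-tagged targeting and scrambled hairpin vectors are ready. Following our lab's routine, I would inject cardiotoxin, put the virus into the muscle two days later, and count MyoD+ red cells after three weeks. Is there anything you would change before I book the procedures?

The cardiotoxin stands out, because it activates the very cells whose dormancy you are testing. You would end up measuring their return to rest after damage.

Drop both the toxin and the intramuscular injection. Despite favoring dividing cells, concentrated RCASBP(A) can transduce a scorable number of TVA+ satellite cells through the circulation. Give three daily tail-vein doses, starting three days after tamoxifen. This has limited support and has not worked equally well everywhere, so check the labeled proportion of Pax7+ cells in a few animals before booking everyone. Add TVA-negative controls, and give EdU alongside the doses to reveal any preference for cycling cells.

Verify that fibers are dark at 72 hours. Three weeks after dosing ends, fix the gastrocnemius promptly and stain for laminin with Pax7 or MyoD. With the scrambled hairpin, red single cells should exceed 95% Pax7+ and stay below 5% MyoD+. Compare each mouse's MyoD+ fraction and its ratio of red fibers to red single cells. Increases in both indicate that the labeled population needs the repressor to remain dormant.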